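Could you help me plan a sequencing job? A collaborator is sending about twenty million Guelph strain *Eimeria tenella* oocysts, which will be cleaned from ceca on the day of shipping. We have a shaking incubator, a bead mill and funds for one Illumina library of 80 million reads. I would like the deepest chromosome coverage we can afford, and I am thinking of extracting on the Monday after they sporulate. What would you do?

I would postpone that extraction. Monday's tube could contain ample DNA and still deliver only about a tenth of the nuclear coverage available at five weeks, with very few reads belonging to *Eimeria*. Here is my plan.

1. On arrival, put the oocysts in 2% w/v potassium dichromate and set your shaker to 21 °C.
2. Leave them shaking for about five weeks. This matters most. Stopping around day 16 gives up roughly a third of the depth.
3. Rinse out the dichromate, mill with 0.5 mm glass beads for three 30-second bursts at 6000 rpm, and purify the DNA. Those settings work, though they are not proven to be the best.
4. Keep all 80 million reads in the order, as most may fail to map even then.

Storage helps with this strain, although its consistency across batches is uncertain. Loss of foreign DNA and easier breakage are both candidate explanations, and neither bleach nor stronger milling is an established shortcut. With only one library to spend, book the sequencer for after the fifth week.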